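Picture two gel lanes holding the same polysulfide-treated protein. Unlabelled, it runs as linked pairs. Given a bulky label to reveal extra sulfur, it runs as single subunits, probably because labelling breaks the link.

Now picture sugar-bearing peptides entering a mass spectrometer. Some lose sugars, probably while being sprayed and dried, so the smaller forms are overcounted. In both cases, the method makes part of what it reports.

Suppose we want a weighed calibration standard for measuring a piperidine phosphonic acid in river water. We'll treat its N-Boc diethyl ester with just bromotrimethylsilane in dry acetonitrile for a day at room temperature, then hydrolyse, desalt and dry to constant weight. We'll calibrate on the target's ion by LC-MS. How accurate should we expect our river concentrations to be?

We're again trusting a reactive step to deliver one form, when it can alter other vulnerable groups too. Deprotection stands where the labelling and the spray stood, although here a piece gets added. Ethyl bromide from the esters can attack the newly exposed nitrogen. Any N-ethyl product counts on the balance but not at the target's mass, so our standard would be weak and our river values high.

This alkylation can occur with neither heating nor base, and no instrument setting will repair it. Make the standard with both 3-mercaptopropyl silica and triethylamine in the flask, initially trying three to four equivalents each of thiol and base. Filter off the silica, hydrolyse and desalt, and check for N-ethyl protons near 3.2 ppm before you weigh anything.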